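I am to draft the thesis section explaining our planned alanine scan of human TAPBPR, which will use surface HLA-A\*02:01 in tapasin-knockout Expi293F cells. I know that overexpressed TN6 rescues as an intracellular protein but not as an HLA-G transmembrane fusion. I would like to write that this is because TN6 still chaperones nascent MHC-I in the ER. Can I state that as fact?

I can state the contrast as fact, but chaperoning is only one possible reason for it. Weak residual binding might also be enough when TN6 is concentrated in the ER. I can't even attribute the difference to location alone, because the fusion changes the transmembrane domain and tail, and expression may differ too.

Fortunately, our design doesn't depend on the explanation. Intracellular rescue survives a mutation that disrupts binding to folded MHC-I, so it can't demonstrate editing. The fusion separates wild type from TN6 in exactly our system, and I needn't hedge about using it.

I'll use this wording: "Overexpressed intracellular TN6 restores surface HLA-A\*02:01, possibly through chaperoning of nascent MHC-I or through residual binding at high ER concentrations. We will therefore screen luminal domains fused to the HLA-G transmembrane domain, a format in which wild type rescues and TN6 does not. Rescue at 24 hours will be calculated as (mutant − vector)/(wild type − vector), with total and surface TAPBPR measured alongside. Hits will be confirmed by peptide exchange with purified ectodomains."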